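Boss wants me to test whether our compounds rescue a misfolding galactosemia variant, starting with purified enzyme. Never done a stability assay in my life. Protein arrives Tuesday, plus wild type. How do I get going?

Start with a thermal shift assay (DSF), which follows unfolding with a dye in a qPCR machine, then confirm hits by activity. I'm assuming your enzyme is GALT.

1. Before Tuesday, get SYPRO Orange, optical plates, seals and activity reagents, and check that the machine can read the dye (ROX settings often work).
2. On arrival, keep the protein on ice, spin it, measure its concentration and freeze single-use aliquots at −80°C.
3. Compare the proteins alone first. Use triplicate 20 µL wells with 0.1 to 0.2 mg/mL protein and 5× dye in 50 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP. Avoid EDTA, since GALT binds zinc. Heat from 25 to 95°C at 1°C per minute.
4. Take the steepest point of the fluorescence rise as the melting temperature. Aim for replicates within 0.5°C. The variant will probably melt earlier, though some misfolding variants don't.
5. Test compounds at 10 and 100 µM after 20 minutes of preincubation, with 1% DMSO throughout. Include DMSO controls and compound plus dye without protein. UDP-glucose at 1 mM is worth trying as a positive control. Retest shifts above about 1°C as a dose series.
6. Check that hits preserve function. Find a temperature where the variant loses half its activity in 15 minutes, heat with and without compound, then cool and assay. The usual GALT assay supplies galactose-1-phosphate and UDP-glucose, with phosphoglucomutase, glucose-1,6-bisphosphate, magnesium, G6PD and NADP for a 340 nm readout. Include unheated samples with compound, because stabilisers often inhibit.

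If the variant starts bright and gives no clear melt, it may already be partly unfolded, so use the activity assay as your screen. Dye-free nanoDSF is useful when compounds interfere with the dye.

If the variant melts like wild type, compare both in the step 6 heat test. If they still match, repeat it with and without 30% (w/v) Ficoll 70, a polymer that mimics the crowding inside cells. Crowding favours aggregation and can expose a defect that dilute buffer hides, though it may not for GALT.

Spend the first day practising on wild type, as the variant will probably be more fragile. Tell your boss that these assays show stabilisation, and that demonstrating rescue will take increased soluble, active enzyme in cells.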